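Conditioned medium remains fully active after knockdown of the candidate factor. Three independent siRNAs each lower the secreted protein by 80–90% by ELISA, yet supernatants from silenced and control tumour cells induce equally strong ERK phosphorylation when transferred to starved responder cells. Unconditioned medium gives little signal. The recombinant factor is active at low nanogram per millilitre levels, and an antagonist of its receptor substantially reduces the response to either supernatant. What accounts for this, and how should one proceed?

The residual factor is most likely still saturating the ERK response. A 90% knockdown from 50 ng/mL, for example, leaves a fully active 5 ng/mL. Alternatively, another ligand of the same receptor may be responsible, which would also fit the antagonist result.

- Compare the absolute ELISA concentrations with a recombinant dose response, then titrate both supernatants identically in serum-free medium, in threefold steps to about 1:300. A five- to tenfold loss of potency after knockdown supports saturation.
- If the curves separate, work at a fixed dilution that puts the control response just below its plateau, and confirm by adding back recombinant factor to the diluted control level. Report the undiluted result too, since a contribution after dilution does not prove the factor is necessary at full strength.
- If they overlap, neutralise or immunodeplete the factor, with isotype and recombinant controls, or knock it out. Persistent activity that remains sensitive to the antagonist warrants screening for the receptor's other ligands.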